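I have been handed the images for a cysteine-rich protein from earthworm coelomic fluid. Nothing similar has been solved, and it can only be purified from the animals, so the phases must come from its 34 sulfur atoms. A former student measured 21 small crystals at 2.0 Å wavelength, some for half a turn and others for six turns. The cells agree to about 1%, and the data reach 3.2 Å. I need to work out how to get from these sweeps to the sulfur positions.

The differences I need are about 1% of the amplitudes. Routine AIMLESS scaling could leave systematic errors that large, and repeated measurement would not remove them. I could end up blaming good crystals for a poor merge.

I will therefore check that the indexing is consistent and give all 21 unmerged sets to phenix.scale_and_merge, with Friedel mates separate. It scales locally in reciprocal space and weights each set to preserve anomalous differences. My shortest sweep has roughly a twelfth of the observations of my longest, so minimum_datafile_fraction must drop from 0.30 to 0.05. A crystal with no anomalous correlation of its own stays in, unless it is truly non-isomorphous.

I hope for a merged half-set anomalous correlation around 0.6 and multiplicity in the hundreds. Those guides rest on little evidence, so I will also compare other merges myself. Then I will run SHELXC, cut where d″/σ falls to about 1.3–1.4, and allow SHELXD up to 10,000 trials. A separate high-scoring group on the CCall against CCweak plot earns a test by density modification.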